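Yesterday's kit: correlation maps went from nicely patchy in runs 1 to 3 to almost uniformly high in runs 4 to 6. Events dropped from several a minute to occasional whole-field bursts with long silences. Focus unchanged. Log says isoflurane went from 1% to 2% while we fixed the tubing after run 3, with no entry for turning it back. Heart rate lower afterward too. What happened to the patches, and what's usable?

The isoflurane almost certainly stayed at 2% and pushed the kit into burst suppression. Long silences, whole-field bursts and a lower heart rate all fit. When every pixel rises together, the shared signal swamps local correlations, so the patchy network was probably masked and still intact. Cooling or poor ventilation after the tubing repair could have contributed, so check temperature and CO2 records if you have them.

Use runs 1 to 3, provided they hold enough events. Split those events in half and check that the same seeds give matching maps. Exclude runs 4 to 6 from the main analysis, noting the logged increase and that no return was recorded, and apply the same rule to other animals. Don't rescue them with global signal regression or quote their spacing, since the brain state differs and filtering can create patches.

Next time, return to about 1% after any intervention, hold temperature near 37 to 38 °C, and wait 15 to 20 minutes or until heart rate and event rate recover. Confirm patchy events in a short test recording before resuming. If bursts persist, check the airway, ventilation and delivered concentration. Logging the vaporizer setting at the start of every run will catch this early.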